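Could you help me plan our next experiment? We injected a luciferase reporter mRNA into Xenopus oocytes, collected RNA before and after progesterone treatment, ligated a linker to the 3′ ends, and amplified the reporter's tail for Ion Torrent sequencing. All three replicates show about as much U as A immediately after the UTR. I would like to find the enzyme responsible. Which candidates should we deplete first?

Hold off on depletions until a different preparation shows that U. Linker-anchored PCR may greatly exaggerate it, and your replicates would all repeat the error, as would any reanalysis.

Send leftover RNA from both time points for random-primed, ribodepleted sequencing. Aim for several dozen reporter reads running from UTR into tail per sample. Calculate the fraction carrying U at each early position, and set those fractions beside your amplicon values. Pursue enzymes if both the amount and the location hold up. Otherwise, describe the signal as seen in amplicons and potentially an artifact.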